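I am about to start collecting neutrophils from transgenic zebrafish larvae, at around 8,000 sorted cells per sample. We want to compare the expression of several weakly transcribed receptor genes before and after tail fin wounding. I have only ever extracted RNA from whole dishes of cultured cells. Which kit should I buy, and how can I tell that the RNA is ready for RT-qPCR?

Most people would buy a DNase-containing kit and assume the genomic DNA was gone. RNAqueous Micro, though, can leave expression-inflating DNA, some of it even after two digests. Buy RNeasy Plus Micro, whose gDNA Eliminator column alone normally leaves very little at low input. Support is limited to whole embryos, so verify your extracts. Put 2 ng into qPCR without reverse transcription, beside template-free controls, assaying a DNA-amplifiable reference gene and a multicopy repeat, which finds what the gene cannot. Faint repeat amplification alone is acceptable. Gene amplification means you should add heat-labile DNase and recheck.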